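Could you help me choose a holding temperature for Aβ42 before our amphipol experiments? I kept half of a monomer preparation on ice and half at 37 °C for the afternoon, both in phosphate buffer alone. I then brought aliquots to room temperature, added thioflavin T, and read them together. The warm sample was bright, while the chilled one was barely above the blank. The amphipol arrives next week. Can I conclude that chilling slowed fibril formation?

Yes, that is the sensible reading. A weak signal can mislead when fibrils grow alongside something like amphipol, which may coat them and keep dye out. Your peptide was in buffer alone, and you read both aliquots at the same temperature, so that concern does not apply.

Subtract the buffer-plus-dye blank, repeat with a fresh preparation, and take readings across the longest holding time you expect to need. Then keep your working stock on ice and use it within the period over which the signal stays at baseline.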